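Detection can fail because of what comes along with the thing being detected. My first example from today's reading is an antimicrobial screen in which fluorescent bacteria report membrane damage. Acidic, lactate-rich culture fluid can dim them and erase the spectral peaks being measured. Nobody knows the mechanism, but neutralizing the fluid first preserves the peaks.

The second comes from marine chemistry. A dye test for positively charged detergents reads low when negatively charged ones share the vial, probably because the two pair up. Keeping their extracts apart helps. Both fields have to attend to the rest of the liquid before trusting the readout.

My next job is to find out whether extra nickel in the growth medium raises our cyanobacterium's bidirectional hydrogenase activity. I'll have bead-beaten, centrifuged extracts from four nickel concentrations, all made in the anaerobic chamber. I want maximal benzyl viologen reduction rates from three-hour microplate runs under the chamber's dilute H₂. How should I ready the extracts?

Centrifuging leaves every dissolved bystander in place, and any of them might hamper the reporting reaction. My extract resembles the culture fluid, with hydrogenase as the vulnerable reporter. The counterparts of the masking detergent are probably small inhibitors or traces of oxygen. Rates would read low, and an early stall could conceal a real gain from nickel. Adjusting pH wouldn't remove such substances, so separation is the closer model, though neither example predicts that a thiol helps too.

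Working without air may not keep this enzyme going, so I'll desalt and then add glutathione, all anoxically. I'll flush a 5 mL column with 25 mL of 50 mM phosphate, pH 6.8, containing 10% glycerol, load 0.5 mL and elute in about 2.5 mL. After bringing protein to 0.5 mg/mL with 2.5 mM fresh reduced glutathione, I'll compare the steepest 30-minute windows.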